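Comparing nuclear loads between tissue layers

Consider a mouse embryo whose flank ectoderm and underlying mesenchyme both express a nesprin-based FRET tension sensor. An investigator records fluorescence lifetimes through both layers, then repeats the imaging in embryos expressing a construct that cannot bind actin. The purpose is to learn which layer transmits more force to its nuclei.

A no-force control must be validated before use. Most have shorter donor lifetimes than their sensors, as with E-cadherin in frog embryos. For nesprin-2G and NEMP1 in mouse embryos the order can invert, so subtraction would falsely suggest compression. This exception rests on little evidence and remains unexplained.

Four checks are needed. First, a donor-only construct should have the longest lifetime, marking zero FRET only. Second, the control should share the sensor's location and read similarly in both layers. Third, their means should be compared to establish the order. Fourth, Rho-kinase inhibition should lower the sensor's lifetime relative to vehicle. A control lying above a responsive sensor is unsuitable for subtraction, but the sensor can still be compared between layers, with embryos as replicates.

All four require uncontaminated lifetimes, because layers may differ in autofluorescence. Fit the summed field with two exponentials convolved with the instrument response, using Poisson likelihood and consistently excluding late background. Assign the fast term provisionally to autofluorescence. Hold its lifetime and the response fixed for individual envelopes, and report the slow lifetime without averaging the two.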